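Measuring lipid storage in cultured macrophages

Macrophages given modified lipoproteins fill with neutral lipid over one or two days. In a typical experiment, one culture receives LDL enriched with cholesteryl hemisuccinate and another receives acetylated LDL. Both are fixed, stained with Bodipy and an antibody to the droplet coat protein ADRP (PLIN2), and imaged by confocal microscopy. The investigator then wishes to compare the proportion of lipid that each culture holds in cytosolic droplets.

An ADRP coat cannot settle this question. In hemisuccinate-loaded macrophages, it can encircle lipid that appears endolysosomal by other methods. Each coated structure must therefore be tested for a lysosomal membrane.

Add LAMP-2 as a third channel and plot intensity across each structure in one optical section. A Bodipy core between two LAMP-2 peaks is scored as endolysosomal, even when ADRP is present. A droplet must have ADRP and lack that ring, using a cutoff that leaves acetylated LDL droplets negative. Laboratories differ in their findings, so verify the behavior in each new cell system.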